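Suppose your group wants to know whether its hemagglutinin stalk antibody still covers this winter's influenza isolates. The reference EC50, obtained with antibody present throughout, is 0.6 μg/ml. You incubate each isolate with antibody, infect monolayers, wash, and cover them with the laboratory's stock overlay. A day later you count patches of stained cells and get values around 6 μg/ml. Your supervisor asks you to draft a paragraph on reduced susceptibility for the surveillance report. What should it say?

It cannot say anything about susceptibility yet, because your wash could explain the whole gap. Think about how a patch forms. Virus enters one cell, and its progeny then infect the neighbors. We learn that stalk antibodies block fusion, so we assume their job ends with the inoculum. But antibody that stays around can stop an infected cell from ever becoming a patch, possibly by binding newly made hemagglutinin. Take it away and you may need something like ten times as much.

Here is how you get a number you can use. First, adsorb virus to confluent MDCK-SIAT1 cells for one hour at 37°C, aiming for 30 to 60 foci per well in 24-well plates. Include the reference strain.

Second, and this is the step that matters most, replace the inoculum with 0.5% Avicel containing antibody at the full final concentration. Use eight threefold dilutions, here from 30 down to 0.014 μg/ml, plus untreated wells.

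Third, incubate for 16 to 20 hours and stain for nucleoprotein.

Fourth, count only clusters of five or more infected cells. Settle that rule in advance, since counting lone cells would hide blocked spread.

Fifth, calculate 100 × (1 − treated foci / untreated foci), fit it against log concentration, and read off the EC50.

You will notice that I left out preincubation. That shortcut rests on thin evidence, and its mechanism is inferred, so check it for your antibody and subtypes. Run continuous, overlay-only and washout conditions together, at least in triplicate, taking washout up to about 60 μg/ml. Divide each EC50 by the continuous value. An overlay-only ratio within replicate variation of one lets you skip preincubation. A large washout ratio tells you that antibody is needed during replication.

Now compare the isolates with the reference under matched conditions, and write your paragraph, giving the timing and focus definition.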